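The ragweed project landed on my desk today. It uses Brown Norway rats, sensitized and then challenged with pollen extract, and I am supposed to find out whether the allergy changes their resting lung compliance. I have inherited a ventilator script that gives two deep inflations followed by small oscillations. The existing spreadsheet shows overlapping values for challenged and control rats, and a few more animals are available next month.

What would that script miss? It samples small volume changes, and its opening inflations might conceal abnormalities. Mite-exposed mice can appear almost normal this way while losing about a third of their compliance on a full-range curve begun from gas-free lungs. Simply inflating higher from the usual resting pressure reveals little more. So I cannot call these rats normal yet.

I will use next month's animals as a pilot, within three days of challenge. After the old script, I will add a terminal step under deep anesthesia: pure oxygen, then tracheal occlusion until the gas is absorbed. Next comes a slow inflation to 40 cmH₂O and deflation to −10. I will compute ΔV/ΔP on the descending limb, keeping one linear window, near 3–7 cmH₂O.

Those are mouse settings, as is allowing five minutes for each degassing stage. I need to confirm that they suit rats, that the lungs really empty, and that the circuit holds pressure. I also don't know whether rats share the discrepancy. Recording both measurements in each animal will let me check.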